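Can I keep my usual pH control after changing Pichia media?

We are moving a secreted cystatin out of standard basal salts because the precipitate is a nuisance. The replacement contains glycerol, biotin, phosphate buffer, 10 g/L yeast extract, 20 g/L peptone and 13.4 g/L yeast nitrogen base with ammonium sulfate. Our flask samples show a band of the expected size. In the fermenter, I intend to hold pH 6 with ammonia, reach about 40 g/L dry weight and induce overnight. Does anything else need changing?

You can go ahead as planned. The medium change that calls for extra care is cutting basal salts to one fifth. With less phosphoric acid to neutralize, little ammonia enters at setup, and sudden proteolysis can consume the whole product. That recipe should get about 5 g/L ammonium chloride from the outset. Your yeast nitrogen base, however, already supplies around 150 mM ammonium, and the peptone and yeast extract contribute plenty more nitrogen. Keep your normal ammonia control and run the overnight induction without another supplement.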